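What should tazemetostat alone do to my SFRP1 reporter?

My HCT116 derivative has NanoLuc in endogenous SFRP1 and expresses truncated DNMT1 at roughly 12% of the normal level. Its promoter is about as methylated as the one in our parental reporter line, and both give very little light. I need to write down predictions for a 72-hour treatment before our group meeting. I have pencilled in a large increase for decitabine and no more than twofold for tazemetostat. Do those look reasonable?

Raise the tazemetostat prediction to around tenfold, possibly more, with no change in promoter methylation. Decitabine should induce more strongly, perhaps a hundredfold or beyond, and should demethylate the promoter.

Your low estimate suits the parental line, and cells with reduced UHRF1 also respond only modestly. Your derivative differs because DNMT1 helps bring EZH2, HDAC1/2 and LSD1 to chromatin. A little truncated protein may preserve methylation while failing as a scaffold. The gene then looks fully silenced until an EZH2, EED or class I HDAC inhibitor removes some of the remaining repression.

To get your own numbers, run single-drug dose series in both lines, including 1 µM tazemetostat, 300 nM mocetinostat and a decitabine range. Calculate fold induction as treated signal divided by vehicle signal within each line. Then check methylation by bisulfite sequencing and H3K27me3 by promoter ChIP. Tazemetostat should reduce that histone mark more in the hypomorph.

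Magnitudes vary by locus, and the evidence covers just one allele and background. Scaffolding is still a hypothesis, which you could test by restoring full-length DNMT1.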